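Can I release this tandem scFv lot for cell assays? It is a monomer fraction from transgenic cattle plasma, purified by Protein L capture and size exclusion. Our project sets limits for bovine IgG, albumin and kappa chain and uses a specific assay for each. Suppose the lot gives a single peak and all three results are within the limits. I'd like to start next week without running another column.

Yes, on those results you can release it.

The time to worry is when someone calls such a preparation pure from its peak shape and the Protein L binding chart. A tandem scFv captured from bovine plasma brings bovine IgG, albumin–product complexes and kappa light chain with it, and a kappa species of roughly 50 kDa on nonreducing gels stays with the monomer through size exclusion. That is why the default for a new preparation is to pass the eluate over Protein G, keep the flow-through and then size it, expecting some kappa chain to persist.

Your case rests on different evidence. You have a specific measurement for each contaminant, including the kappa chain that a single peak could hide, and each meets your project's limit. Protein G would only lower an IgG level that is already acceptable, at the cost of more handling.

File the three results with the lot record, describe the material as meeting those limits, and start your cell assays with the lot as it stands.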